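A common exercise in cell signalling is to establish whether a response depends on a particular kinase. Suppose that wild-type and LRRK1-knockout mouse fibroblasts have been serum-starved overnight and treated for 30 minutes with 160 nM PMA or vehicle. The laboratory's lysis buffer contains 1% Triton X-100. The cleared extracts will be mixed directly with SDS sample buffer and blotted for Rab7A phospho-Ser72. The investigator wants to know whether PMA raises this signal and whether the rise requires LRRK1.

Triton is a concern when LRRK1 must work after extraction. Enzyme immunoprecipitated from 1% Triton is recovered normally but has low activity, so bead assays call for 0.3% CHAPS or 1% digitonin, which keep it closer to recombinant enzyme. Here, however, the extracts go straight into sample buffer. The phosphate being measured was attached in living cells, and the kinase has nothing more to do. The usual buffer is appropriate, and the milder detergents would extract only about half as much Rab7A.

1. Prepare 50 mM HEPES pH 7.4, 1% Triton X-100, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate.
2. Immediately before harvest, add 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors to protect the proteins and their phosphorylation.
3. Rinse the cells with cold saline and lyse them on ice, starting with about 0.5 mL per 10 cm dish for 10–20 minutes. Use the same buffer for every dish so that extraction is comparable.
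4. Centrifuge at 11,000–21,000 × g for 10 minutes at 4 °C and keep the supernatants.
5. Measure protein concentration, equalize the samples and denature them in SDS sample buffer.
6. Separate equal amounts by electrophoresis, transfer them to a membrane, and probe for Rab7A phospho-Ser72, total Rab7A, LRRK1 and a loading control. Confirm that the knockout lacks LRRK1.
7. Quantify unsaturated bands and divide phospho-Rab7A by total Rab7A for each lane.
8. Compare PMA with vehicle within each genotype, and repeat with independent cultures.

The ratios can be read in the ordinary way. An increase in wild-type cells that is missing from the knockout supports an LRRK1-dependent response, while an increase that persists in the knockout points to another route.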